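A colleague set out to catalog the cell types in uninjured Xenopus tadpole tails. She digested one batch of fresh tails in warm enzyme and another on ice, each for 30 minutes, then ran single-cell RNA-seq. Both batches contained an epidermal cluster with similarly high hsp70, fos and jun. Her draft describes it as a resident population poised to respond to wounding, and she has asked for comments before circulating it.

The cells in the iced batch were alive for half an hour while their tissue came apart. Cold reduces transcription, but heat shock genes can still be induced, along with a cold-specific set. A response shared by both batches would be invisible in her comparison, so the cluster's origin is unresolved. Evidence on cold digestion comes from one system, and she should measure the effect in tails herself.

She should replicate both protocols with 10 mM 4-thiouridine in the buffers for about 30 minutes, protected from light. This high dose suits only brief exposures. An unlabeled digest will give background conversions and show whether the label alters expression, in which case she should titrate it. If feasible, she should also label intact tadpoles equally long and homogenize their tails immediately. Genes strongly labeled there too may simply turn over quickly, though injection can itself cause stress.

Next, she should fix cells in 80% methanol and add 10 mM iodoacetamide overnight at room temperature. Extracted RNA instead gets 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. Both need quenching with DTT before library preparation.

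New RNA will carry T-to-C conversions. She should count those with base quality of at least 20, masking bulk positions with over 25% mismatches or fewer than ten reads to exclude variants. Each gene's rate is its conversions divided by reference T bases sequenced. Rates at least five standard deviations above the mean across genes should be checked against the controls.

The decisive step is to remove molecules with at least two conversions, rebuild the counts and recluster with unchanged settings, then vary that cutoff. If the cluster merges into ordinary epidermis, preparation probably created it. Persistence is weaker evidence, because labeling is incomplete and misses earlier stress, RNA degradation and selective cell loss.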